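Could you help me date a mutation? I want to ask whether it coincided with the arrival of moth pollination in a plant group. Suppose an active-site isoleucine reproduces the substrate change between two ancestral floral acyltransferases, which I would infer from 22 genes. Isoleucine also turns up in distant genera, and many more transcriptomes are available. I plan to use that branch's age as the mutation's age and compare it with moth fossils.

Mutant assays carry no dates, so your comparison rests on an inferred placement. In plant methyltransferases, a recurring substitution can reproduce a shift yet leave its branch when sampling grows, probably because sparse data merge later gains. Your enzymes may share that risk.

First rerun your unchanged pipeline with all available homologs. Read the site's posterior probabilities at both ancestors and count origins, then compare your original set, random subsets and another tree or model. If isoleucine stays with one origin, date it as a likely cause. Otherwise, call it sufficient and do not give it that branch's age.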